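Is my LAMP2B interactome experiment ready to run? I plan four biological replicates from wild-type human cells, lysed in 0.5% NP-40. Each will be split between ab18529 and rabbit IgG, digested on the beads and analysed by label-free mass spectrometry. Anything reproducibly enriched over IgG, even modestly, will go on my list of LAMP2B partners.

Best answer. Your design equates "enriched by this antibody" with "bound to this isoform". When an antibody also retrieves a sibling protein, the sibling's partners are enriched in every replicate, and a nonbinding control removes none of them.

Ab18529 retrieves substantial LAMP2A, probably through cross-reaction. LAMP2A associates with CD63 and Alix, so your list risks being padded with its partners. Peptides from the shared luminal domain won't reveal this.

Before booking the instrument, blot a pilot eluate with anti-LAMP2A ab18528. If LAMP2A is there, repeat in LAMP2A-only knockout cells, and accept partners that remain but are lost without LAMP2B. If you're restricted to wild-type cells, submit a parallel ab18528 pulldown. Treat hits favouring ab18529 as candidates, leave shared hits unassigned, and state that your antibody also recovers LAMP2A.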